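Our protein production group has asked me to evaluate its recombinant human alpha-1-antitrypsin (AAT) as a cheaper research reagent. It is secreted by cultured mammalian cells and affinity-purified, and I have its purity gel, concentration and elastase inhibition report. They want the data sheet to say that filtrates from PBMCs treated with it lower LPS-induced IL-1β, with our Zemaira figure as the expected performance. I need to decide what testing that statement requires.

I should measure free thiols on each recombinant lot before letting the Zemaira figure onto the sheet. This activity follows uncapped Cys232, which is abundant in Zemaira because its purification includes reduction. A clean gel and good elastase inhibition tell me nothing about that. If our protein is thiol-poor, like Prolastin, my prediction is little or no suppression. Success against ATP-triggered release would not count, since oxidized AAT is the active form there.

I'll ask whether the process includes a reductant, buffer-exchange both proteins, and assay them fluorimetrically. Thiols per molecule equals blank-corrected thiol molarity divided by AAT molarity, which is about 77 µM at 4 mg/ml.

There is no validated pass mark and the evidence is slim, so I also need a functional comparison within donors. I'll treat PBMCs at 4 mg/ml for 30 minutes without serum, filter at 3 kDa, and give fresh cells the filtrate with 1 µg/ml LPS for six hours. Untreated-cell, oxidized-AAT and cell-free AAT filtrates will be my controls. The sheet will report only the change in secreted IL-1β that our own lot produces.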